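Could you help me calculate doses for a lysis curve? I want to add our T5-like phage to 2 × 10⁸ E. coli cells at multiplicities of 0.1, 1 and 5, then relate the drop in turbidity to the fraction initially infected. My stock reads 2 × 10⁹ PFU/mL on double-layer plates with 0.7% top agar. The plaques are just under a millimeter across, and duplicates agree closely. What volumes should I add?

A plaque count arises when infectious particles multiply and spread far enough through a lawn to leave visible holes. Particles that fail to do so go uncounted. A 0.7% overlay can underestimate titer severalfold, and duplicates share that bias. If your figure is threefold low, an intended multiplicity of 1 is really 3, infecting about 95% of cells instead of 63%, assuming complete, random adsorption. Settle the titer before calculating doses.

1. Make ordinary bacteriological agar at 0.3%, or 3 g per liter of broth, for use over a 1.5% base. Prepare 0.2% and 0.5% as well. Avoid substituting agarose, which at the same low percentage can halve plaque width and reduce counts.
2. Plate one dilution series in all three, in duplicate, and do this three independent times. Keep host density, incubation and overlay volume constant. Use 10 mL, as thinner layers may behave differently.
3. Let the plates set level for 30 minutes at about 20 °C, and longer for 0.2%. Incubate them lid-up if the top could slide.
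4. Photograph them with a ruler, measure isolated plaques, and calculate PFU/mL as plaques / (mL plated × dilution).
5. Compare log titers to find where softer agar stops adding plaques. On that plateau, take the softest overlay that sets dependably and keeps plaques apart. This will usually be 0.3%.
6. Calculate each dose in milliliters as multiplicity × 2 × 10⁸ / plateau titer. Your three cultures need 2 × 10⁷, 2 × 10⁸ and 10⁹ PFU.

Do not simply multiply the old titer by a guessed correction. Evidence for the size of this effect is narrow, and your own plates must supply the answer. Even the plateau may miss some infectious particles, so report multiplicities as based on PFU, state the overlay, and use it throughout the project.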